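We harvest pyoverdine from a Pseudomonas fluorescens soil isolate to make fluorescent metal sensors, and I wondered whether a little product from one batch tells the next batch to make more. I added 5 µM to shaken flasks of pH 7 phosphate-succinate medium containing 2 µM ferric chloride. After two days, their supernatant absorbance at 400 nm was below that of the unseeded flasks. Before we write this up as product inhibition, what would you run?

Repeat the experiment with fresh 2 µM ferrous sulfate as the iron source. Ferric chloride probably leaves your unseeded cells short of iron and producing heavily. Seeding feeds them iron, so output can fall even if pyoverdine also stimulates synthesis. The ferrous salt can keep background production off through two aerated days without a chelator, making stimulation visible.

Put 0, 1, 5 or 10 µM pyoverdine into iron-free medium first, so that it binds the iron before it precipitates. Then promptly add 2 mL per liter of newly made, 0.2 µm-filtered FeSO₄·7H₂O (27.8 mg per 100 mL). Inoculate lightly and shake for two days at room temperature beside ferric flasks. New product in µM equals supernatant A400 at 1 cm, divided by 0.019, minus the seed.

This behavior is known from P. putida and may differ in your isolate. Verify that unseeded ferrous flasks grow nearly colorless, and otherwise find the lowest iron level that achieves this. Stimulation over that baseline would answer your question, although the ferric flasks may still give the bigger harvest.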